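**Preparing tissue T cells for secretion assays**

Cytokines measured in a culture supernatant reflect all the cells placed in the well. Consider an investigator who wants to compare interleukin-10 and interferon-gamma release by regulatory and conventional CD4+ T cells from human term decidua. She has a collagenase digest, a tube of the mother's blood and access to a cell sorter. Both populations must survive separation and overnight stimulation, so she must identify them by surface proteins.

Select decidual Tregs as CD25-high CD26-low within live CD4+ T cells, at any level of CD127. The familiar CD25/CD127 scheme remains appropriate for blood, but in decidua it omits Tregs that express CD127.

Next, leave a gap in CD25 intensity and collect all CD25-low/intermediate cells as conventional. Apply no PD-1, TIGIT or CD127 restriction. Expression data suggest that PD-1-high FOXP3-negative cells are conventional effectors, so discarding them could understate interferon-gamma release.

Because this strategy has sparse support and mixed results across laboratories, each user should test it. An identically digested aliquot is surface-stained, fixed, and stained for FOXP3 and Helios. Purity is the fraction of gated cells that are double-positive, and recovery is the fraction of all double-positive CD4+ cells captured. Compare both values for the CD26 and CD127 gates over several donors, then restain the sorted fractions.

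The product is an enrichment whose suppressive activity is unproven. Contaminating effectors may account for some cytokine in the Treg wells.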